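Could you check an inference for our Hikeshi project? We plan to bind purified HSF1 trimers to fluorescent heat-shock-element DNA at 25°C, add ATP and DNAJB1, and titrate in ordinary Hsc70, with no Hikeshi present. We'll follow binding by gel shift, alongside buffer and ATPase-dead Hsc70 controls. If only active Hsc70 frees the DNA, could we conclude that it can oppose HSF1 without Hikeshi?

Testing a protein without its transport carrier always makes me ask whether it can reach its target. If a membrane separates them, even a large dose can look powerless.

That is the trouble in Hikeshi-knockout HeLa cells. Overexpressed Hsc70 stays mostly cytoplasmic, away from nuclear HSF1, unless it is given a nuclear localization signal. It even raises the light from an HSF1 reporter, possibly by stabilizing firefly luciferase in the cytoplasm.

But exclusion requires a nuclear envelope, and your proteins share one solution. Hikeshi has nothing to carry Hsc70 across, and a gel shift involves no reporter enzyme for the chaperone to protect. So yes, that result would show that Hsc70 can reduce HSF1's DNA binding without Hikeshi in your mixture. Run the titration with ordinary Hsc70 as planned.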